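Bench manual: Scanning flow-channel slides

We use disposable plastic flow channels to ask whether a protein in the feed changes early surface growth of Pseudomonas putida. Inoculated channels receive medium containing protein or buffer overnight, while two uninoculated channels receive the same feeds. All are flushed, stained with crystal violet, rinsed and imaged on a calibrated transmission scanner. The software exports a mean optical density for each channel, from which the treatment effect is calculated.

1. Turn off feed-matched background subtraction. Protein can leave more stain in a sterile channel than in a colonised one, so subtracting it can mimic inhibition. Its frequency under flow is unknown.
2. Inspect all four raw densities. When the sterile protein channel is clearly darker than its inoculated partner, it cannot represent that partner's background. A lighter channel does not guarantee that backgrounds add.
3. Reference both inoculated channels to the sterile buffer channel, which keeps their difference intact. Untreated growth must be clearly darker than this reference for a decrease to be measurable.
4. Calculate D as inoculated protein minus inoculated buffer, and test it over independent runs, because pixels are not replicates.
5. Record sterile protein minus sterile buffer separately as I, so readers can see the interference. Provided colonised channels keep between none and all of it, the effect falls between D − I and D, give or take sampling error.
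6. Examine cell coverage microscopically whenever that range would change your conclusion, because the scanner cannot distinguish stained protein from stained bacteria.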